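Human AMPK made in bacteria has no detectable β1-Ser108 phosphorylation when its activation-loop cysteine is changed to serine (C176S), whereas wild-type emerges roughly 60% phosphorylated there. Phosphorylated Ser108 stabilises the drug-binding pocket, so expect untreated C176S to respond poorly to A-769662 or salicylate alone. This can look like misfolding, but the mutant remains activatable. Your best bet is to keep it and match phosphorylation before comparing variants.

The wild-type and mutant levels come from separate preparations and measurements, so this is not a like-for-like comparison, and culture or detection differences could contribute. One possible cause is that oxidation of Cys176 lets wild-type autophosphorylate without Thr172 phosphorylation. Alternatively, serine may directly lower the enzyme's weak basal activity. The advice is the same either way.

1. Locate Cys176, two residues after the threonine conventionally called Thr172.
2. If you plan to compare untreated variants or need phosphate-free Ser108, purify wild-type and mutant in parallel and blot for pSer108, pThr172 and total β subunit, with CaMKK2-treated wild-type as a positive control. Expect pSer108 only in wild-type; if both have it, dephosphorylate them, and if neither does, you do not need the mutation to remove it.
3. Test function before rejecting the mutant. A-769662 plus AMP activates untreated C176S synergistically, and each works alone after CaMKK2 treatment.
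4. To match phosphorylation, first try dephosphorylating both proteins or, for activated enzyme, treating both with CaMKK2 and MgATP until pThr172 and pSer108 plateau. Confirm occupancy by mass spectrometry where possible, since the substitution could affect antibody binding.
5. To study Ser108 separately, treat C176S with ULK1 and MgATP, trying 30 minutes first, and confirm that pSer108 appears without pThr172. Expect greater activation by 20 μM A-769662 or 10 mM salicylate than in a control without ULK1. Include an S108A control, because ULK1 also phosphorylates other sites.

C176S is a workable way to avoid phosphatase treatment, but it is not shown to be better than dephosphorylated wild-type, which remains the right choice when you need a native activation loop.

The loss of pSer108 holds for α1β1γ1 expressed in E. coli Rosetta (DE3). Check before relying on it with other substitutions, isoforms or hosts, especially mammalian cells, where Ser108 autophosphorylation depends on pThr172. With purified kinase-inactive AMPK, ULK1 gives no detectable pSer108 on β2 and less on myristoylated than unmyristoylated β1, so the same limits probably apply to C176S.

By default, treat bacterial C176S as functional enzyme lacking pSer108, and compare its drug responses with wild-type only after matching phosphorylation.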